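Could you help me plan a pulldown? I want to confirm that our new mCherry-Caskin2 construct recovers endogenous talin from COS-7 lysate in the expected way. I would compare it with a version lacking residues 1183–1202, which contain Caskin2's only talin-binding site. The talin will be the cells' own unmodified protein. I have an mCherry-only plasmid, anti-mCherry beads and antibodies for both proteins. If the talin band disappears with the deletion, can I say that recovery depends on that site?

Yes, and an ordinary deletion comparison is the right experiment.

Deletions do mislead when made on the other side of this interaction. In COS-7 pulldowns with overexpressed proteins, removing the R8 domain from talin1 increases Caskin2 recovery, although R8 binds Caskin2 directly. That experiment alters a large, self-inhibited protein with other regions able to recover the partner.

Your deletion removes Caskin2's only talin-binding site and leaves talin untouched. Whatever produces the gain with altered talin, you are not making that alteration, and Caskin2 has no spare site to fall back on. Deleting these residues removes binding to endogenous talin, so loss is the correct expectation.

Here is the plan.

1. Transfect matched dishes with mCherry alone, normal mCherry-Caskin2 and the deletion. The tag-only dish shows how much talin comes down without Caskin2.
2. Lyse all three in the same cold, non-denaturing buffer with protease inhibitors. Clear the lysates, match their total protein and save a little of each as input.
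3. Incubate each lysate with the same amount of anti-mCherry beads. Wash them identically and elute in sample buffer.
4. Blot inputs and eluates for talin and mCherry, keeping exposures below saturation. The inputs should contain similar amounts of talin, and both Caskin2 baits should appear in their eluates.
5. Subtract the tag-only talin background and divide the remaining signal by captured Caskin2, as in any quantitative pulldown. Repeat with independent transfections.

Your question requires no talin fragments, structural modelling or purified domains. If normal Caskin2 recovers talin and the deletion falls to background, report that recovery depends on residues 1183–1202 and start using the new construct.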